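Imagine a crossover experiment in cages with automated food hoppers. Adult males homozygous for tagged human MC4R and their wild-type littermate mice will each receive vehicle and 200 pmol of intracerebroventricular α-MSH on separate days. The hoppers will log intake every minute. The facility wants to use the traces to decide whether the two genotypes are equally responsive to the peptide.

The usual analysis compares the traces after one strong dose, but however finely time is sampled, this gives just one point on each dose-response curve.

Let y(d) be five-hour intake after dose d, divided by intake over the same hours a day earlier. Each mouse's response is R(d) = y(vehicle) − y(d). Define the genotype gap as G(d) = mean littermate R(d) − mean knock-in R(d).

Equal responsiveness requires G to be near zero across doses, and finding G(200) near zero does not fix its value elsewhere. Indeed, these knock-ins respond normally at about 200 pmol but fail at about 40 pmol, where littermates still eat less.

The crossover therefore needs a low dose that works in littermates alongside the fivefold higher one. Give every mouse vehicle, 40 pmol and 200 pmol of α-MSH in balanced order, allowing intake to recover between sessions. Test the genotype-by-dose interaction with mouse as a random effect. If it supports a positive G(40) with G(200) near zero, report the knock-ins as less sensitive.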